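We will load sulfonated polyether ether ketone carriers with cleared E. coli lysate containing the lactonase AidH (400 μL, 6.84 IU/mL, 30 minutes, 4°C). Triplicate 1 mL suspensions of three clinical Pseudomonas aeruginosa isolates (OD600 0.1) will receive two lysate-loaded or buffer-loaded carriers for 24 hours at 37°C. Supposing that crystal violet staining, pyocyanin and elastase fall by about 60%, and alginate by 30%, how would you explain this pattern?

I start with what AidH does: it opens the lactone ring of acyl-homoserine lactones, the signals used by the Las and Rhl systems. Elastase and pyocyanin depend strongly on those systems, and biofilm development depends on them partly, so the pattern fits signal destruction.

Could there simply be fewer cells? That would require roughly 60% less biomass after 24 hours. A lactonase has no evident means of killing Pseudomonas, these signals are dispensable for growth in rich medium, and a little adsorbed E. coli protein is unlikely to be inhibitory. Any effect of the polymer itself is shared by the buffer-loaded control. I consider that much inhibition unlikely, and endpoint viable counts would document it.

I also wonder about adsorption, since a sulfonated polymer binds cationic crystal violet and a protein coat could change that binding. This would matter if the carriers themselves were stained, in which case I would need cell-free blanks of both kinds. It would not affect staining of the vessel after their removal, or readily explain simultaneous falls in elastase and pyocyanin.

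My explanation is therefore quorum quenching by immobilised AidH. Depleting 3-oxo-C12-HSL and C4-HSL lowers elastase and pyocyanin production and impairs biofilm formation. Alginate falls less because it is governed mainly by the AlgU–MucA pathway and is only indirectly linked to quorum sensing. The remaining output probably reflects incomplete signal removal and other regulation, including quinolone signalling, which AidH does not attack. Measuring the lactones and testing an inactive-AidH lysate would confirm the attribution.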